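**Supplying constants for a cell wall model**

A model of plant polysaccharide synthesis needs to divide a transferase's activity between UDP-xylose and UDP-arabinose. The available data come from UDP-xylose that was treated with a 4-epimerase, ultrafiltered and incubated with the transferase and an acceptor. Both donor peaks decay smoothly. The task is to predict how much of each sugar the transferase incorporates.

The prediction depends on whether both donors are used at all. Any epimerase left after ultrafiltration can convert the unused donor into the used one. Fitting the two decays would then give the model a branch that does not exist.

Begin by identifying the sugars attached to the acceptor, including at early times. If only xylose is transferred, the UDP-arabinose curve provides no transferase constant.

Next, supplement the filtrate with fresh UDP-xylose and incubate it without transferase for the length of the assay. New UDP-arabinose reveals epimerase activity. The supplement is essential, since an equilibrated mixture stays the same either way. Remove any activity by another method, then retest and check that the donors are intact. Assay each purified donor too, watching for epimerisation by the buffer or transferase preparation.

Fit relative specificity constants only once interconversion is excluded and donor losses, corrected against a transferase-free control, match the products. The incorporation ratio is then the ratio of those constants multiplied by the ratio of donor concentrations. Until then, leave the split undetermined.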